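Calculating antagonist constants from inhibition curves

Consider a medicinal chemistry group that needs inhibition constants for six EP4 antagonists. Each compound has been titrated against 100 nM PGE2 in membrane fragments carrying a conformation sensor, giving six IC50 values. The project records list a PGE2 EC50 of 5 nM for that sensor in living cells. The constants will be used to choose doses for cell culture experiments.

For a competitive antagonist and a Hill slope of one, Ki = IC50/(1 + [agonist]/EC50). The EC50 must come from the preparation that supplied the IC50. Borrowing the cellular value seems safe with an unamplified sensor, but prostanoid receptors often bind more weakly after cell disruption, even in the same buffer.

Begin by measuring the membrane EC50, anticipating a value some 10 to 30 times higher. Here, eight half-log concentrations from 1.5 nM to 5 µM are suitable. Include living cells, and establish both plateaus before normalizing.

The choice matters greatly. With 5 nM, the divisor is 21. If the membrane EC50 were 100 nM, it would be 2, and the borrowed value would make every Ki about tenfold too small.

Even a correctly calculated Ki describes only the membranes, because antagonist affinity can also fall. Before choosing culture doses, obtain Schild plots in intact cells, and label each constant with its preparation.

Support for this effect is narrow and varies among laboratories, so let your own paired curves decide whether it applies.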